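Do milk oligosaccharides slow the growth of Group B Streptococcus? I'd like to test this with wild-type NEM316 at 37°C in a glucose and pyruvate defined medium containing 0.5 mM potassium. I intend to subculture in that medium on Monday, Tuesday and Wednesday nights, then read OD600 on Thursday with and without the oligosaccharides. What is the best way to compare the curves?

Most people would fit the slopes and trust a healthy untreated control. But your three subcultures can enrich mutants of *fabT*, the fatty acid synthesis repressor gene, and these can grow normally to all appearances. Thursday's comparison might no longer describe the wild type.

Sanger-sequence *fabT* from your stock and from whole cultures passaged once and three times, in triplicate, in both defined medium and Todd Hewitt (TH). Watch for double peaks or overlapping reads. Clean traces throughout make your schedule reasonable, while mutants in the stock or TH call for a fresh, verified colony.

If only the defined medium yields mutants, the first thing to try is dropping those subcultures. Grow three separate colonies overnight in TH, regrow in fresh TH to an OD600 near 0.4, and keep a pellet of each. Wash twice in defined medium and start treated and untreated wells near 0.05.

Compare slopes over the straight part of log OD, and report lag separately. Then sequence the endpoint populations from both arms against your saved pellets.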